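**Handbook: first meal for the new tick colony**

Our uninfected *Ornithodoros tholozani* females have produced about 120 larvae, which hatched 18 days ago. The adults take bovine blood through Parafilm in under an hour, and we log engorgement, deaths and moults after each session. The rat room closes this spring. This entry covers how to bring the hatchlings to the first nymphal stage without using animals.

Most people would first try the adults' Parafilm feeder, but these larvae appear too small to attach, and the colony can stall. They do survive and engorge when immersed in blood overnight.

1. Use larvae 14–32 days after hatching, because younger ones are unvalidated. This batch qualifies.
2. Choose heparinized bovine blood no more than a week old and PCR-negative for *Borrelia*, to protect the colony's uninfected status.
3. **Put five larvae directly into 100 µL of blood** in a 1.5 mL conical tube, so that they have nothing to pierce.
4. Leave the tube overnight in a 35°C water bath. Note the hours, since the best duration is unknown.
5. Remove the blood, wash three times with phosphate-buffered saline, and dry the larvae on tissue to clear any residue.
6. House engorged larvae singly in ventilated tubes, in darkness at 25°C and 80% relative humidity, so that each moult can be followed.
7. Give unfed larvae another chance a week later.

Begin with a few tubes, and expand once nymphs appear.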